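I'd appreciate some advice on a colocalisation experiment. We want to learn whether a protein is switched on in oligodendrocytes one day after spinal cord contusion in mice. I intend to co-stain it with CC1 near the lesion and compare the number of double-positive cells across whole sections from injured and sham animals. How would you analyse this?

Whole-section counts would mix cell types, because grey matter neurons near a day-old contusion stain with CC1 too. Sham neurons don't, so your apparent induction could be neuronal. Split each section into grey and white matter. Keep CC1 for the white, checked against injured tissue stained without primaries. For injured grey matter, seek independent confirmation. My first try would be a non-mouse SOX10 antibody, since demanding both markers ought to leave neurons out. Failing confirmation, state that those cells are unidentified and may be neurons, and draw your oligodendrocyte conclusions from white matter.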